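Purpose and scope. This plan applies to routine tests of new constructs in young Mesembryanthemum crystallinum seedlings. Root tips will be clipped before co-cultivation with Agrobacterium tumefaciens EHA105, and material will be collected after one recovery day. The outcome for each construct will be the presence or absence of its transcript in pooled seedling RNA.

Only cotyledons will be pooled, and they will be blotted and frozen on collection. They are the main site of transient expression with this strain, whereas roots give no detectable GUS stain. Clipping is retained because it makes transformation more frequent, but sampling at the wound could cause a functional construct to be scored as silent. Since support for this distribution is limited, whole seedlings given intron-containing GUS will be stained with each batch. No transcript will be reported absent unless that staining confirms expression in cotyledons.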